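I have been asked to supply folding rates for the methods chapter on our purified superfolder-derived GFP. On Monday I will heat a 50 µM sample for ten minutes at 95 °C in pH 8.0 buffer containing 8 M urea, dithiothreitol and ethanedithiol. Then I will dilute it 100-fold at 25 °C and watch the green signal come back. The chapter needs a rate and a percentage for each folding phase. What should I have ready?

I could simply list every fitted exponential, but fluorescence needs a finished chromophore as well as a folded protein. After this treatment, this GFP regains about 10–20% of its recovered signal at the pace of chromophore maturation. I would be listing a folding rate near 0.02 min⁻¹ that probably belongs to chemistry.

So I need a second tube, heated identically, with 5 µM protein and 5 mM dithionite. Dithionite reduces the chromophore, which lets me time oxidation, the slowest maturation step. Both tubes go into aerated buffer, with readings every 25 seconds for two hours, or longer if they are still climbing. Buffer and unheated protein will cover background and bleaching.

I will fit the dithionite trace to F = A[1 − exp(−kt)], and the ordinary trace to two and three such terms with free rates, keeping the simplest adequate fit. If its slowest rate differs from k, I check aggregation and drift, then analyse normally. If it overlaps a folding phase, it stays unassigned. If it matches and stands apart, I will list it as probable maturation and calculate folding percentages from the faster amplitudes alone.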